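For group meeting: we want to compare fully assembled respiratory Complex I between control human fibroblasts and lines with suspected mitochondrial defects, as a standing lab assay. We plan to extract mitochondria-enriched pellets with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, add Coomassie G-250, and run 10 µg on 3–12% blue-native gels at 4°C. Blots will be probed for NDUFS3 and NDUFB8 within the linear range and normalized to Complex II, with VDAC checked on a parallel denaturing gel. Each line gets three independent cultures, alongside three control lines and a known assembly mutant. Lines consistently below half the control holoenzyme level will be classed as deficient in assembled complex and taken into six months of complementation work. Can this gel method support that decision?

I need the band intensity to reflect how much assembled Complex I the cells contain. Blue-native gels work most easily on mitochondria-rich tissue such as heart, and fibroblasts offer much less material. Still, we are enriching mitochondria and immunoblotting within the linear range, so 10 µg should be enough to see a twofold loss.

Most Complex I sits in supercomplexes, which could make a redistribution look like a deficiency. That would matter with digitonin, but dodecyl maltoside largely releases the individual complex, and the ratio is titrated and matched. A fragile mutant complex might come apart during extraction and exaggerate the loss. Even so, reproducible fragility under conditions that preserve the controls is a structural phenotype that complementation should rescue.

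Could I mistake an intermediate for the holoenzyme? NDUFS3 joins early and NDUFB8 marks the membrane arm, so both can appear in the roughly 830 kDa species lacking the NADH-oxidizing module. But a 3–12% gradient can separate that from the roughly 1 MDa complex, and the control lanes mark the full-size position. Two antibodies also protect against one poorly accessible epitope, while the known mutant shows whether we can detect a real loss.

Next I have to consider the denominator. Complex II is entirely nuclear encoded, so defects in mitochondrial DNA or translation should largely spare it. An iron-sulfur defect could lower both complexes and flatten the ratio, but Complex II would then fall against VDAC, which we already check. The same comparison would expose a rise in Complex II that falsely lowered the ratio.

Three independent cultures and three control lines make it unlikely that one poor culture or unusual donor would produce a consistent result below half. Catalytic defects with normal assembly will pass undetected, but our classification only claims a shortage of assembled complex. It also doesn't require the causal gene to encode a Complex I subunit.

I am satisfied that the method can support the decision, and we should run it as planned.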